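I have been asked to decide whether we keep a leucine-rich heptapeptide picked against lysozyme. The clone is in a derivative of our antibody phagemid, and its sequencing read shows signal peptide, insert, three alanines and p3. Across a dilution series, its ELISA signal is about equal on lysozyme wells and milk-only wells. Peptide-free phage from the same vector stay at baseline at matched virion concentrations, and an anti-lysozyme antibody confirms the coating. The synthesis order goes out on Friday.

Signal in milk-only wells arises when something on the phage holds on to blocker or plastic. That may be the peptide itself. With short hydrophobic inserts in antibody vectors, it may also be the combination of the peptide and the roughly 25 residues of tags and spacers that follow it. Clean empty phage cannot distinguish these, so with such a construct I would shorten the linker before judging.

Here, though, the read shows only three alanines between insert and p3. The long tagged linker is already gone and cannot be causing this signal. I have nothing to reclone, and I can read the plate in the ordinary way.

The target is on the wells, the vector is clean, and particle numbers are matched. The curves also track each other on dilution, so saturation is not hiding a preference. I will record the clone as nonselective in this assay and leave it off Friday's order. If we need to know what it sticks to before panning again, I will compare bare plastic, milk and a different blocker.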